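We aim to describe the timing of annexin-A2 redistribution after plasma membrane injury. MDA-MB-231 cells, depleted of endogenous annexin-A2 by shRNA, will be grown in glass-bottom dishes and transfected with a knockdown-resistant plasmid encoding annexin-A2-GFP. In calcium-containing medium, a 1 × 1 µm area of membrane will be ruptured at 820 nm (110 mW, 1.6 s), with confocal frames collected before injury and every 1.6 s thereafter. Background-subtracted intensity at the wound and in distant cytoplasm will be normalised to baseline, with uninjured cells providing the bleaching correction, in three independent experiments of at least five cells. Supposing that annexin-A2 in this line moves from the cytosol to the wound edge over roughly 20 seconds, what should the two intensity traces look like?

Rupture admits calcium, which promotes annexin-A2 binding to anionic phospholipids near the hole. The wound region should therefore gain fluorescence at the expense of a much larger cytosolic pool.

The GFP tag could in principle alter this behaviour, but it has no calcium-dependent membrane affinity of its own, and the annexin core supplies the binding sites. Its added mass should slow diffusion only modestly, and diffusion over a few micrometres takes roughly a second or less. The tag would need to change binding substantially to distort a 20-second process, which is unlikely. Knockdown also limits competition from untagged protein.

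The injury pulse can bleach nearby GFP, and some protein can escape through the hole. Uninjured cells correct for neither. However, a bleached spot this small should refill within a frame or two, and leakage should be limited in cells that reseal. These effects may lower the earliest wound readings or deepen the cytoplasmic decline, but should not conceal recruitment.

Both traces should start at 1. The wound trace may dip briefly, then should climb clearly above baseline and approach a peak or plateau at about 20 seconds, with roughly twelve frames resolving the rise. The distant cytoplasmic trace should decline more gently over a similar period and level off below 1. Its fall will generally be much smaller than the wound's rise, and may be barely visible if only a small fraction of the protein is recruited.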